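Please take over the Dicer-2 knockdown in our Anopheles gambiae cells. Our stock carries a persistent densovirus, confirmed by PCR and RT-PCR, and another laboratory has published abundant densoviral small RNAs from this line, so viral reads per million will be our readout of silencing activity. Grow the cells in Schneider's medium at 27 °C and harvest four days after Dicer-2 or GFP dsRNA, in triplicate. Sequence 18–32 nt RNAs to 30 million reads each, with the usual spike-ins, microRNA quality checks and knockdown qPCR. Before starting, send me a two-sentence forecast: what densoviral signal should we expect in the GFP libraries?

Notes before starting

The tempting forecast is a large 21-nucleotide peak on both strands. That expectation comes from RNA viruses, whose replication hands Dicer-2 long double-stranded RNA. A densovirus copies single-stranded DNA in the nucleus, so any substrate must come from overlapping transcripts or folded RNA, and there may be very little. Our PCR and RT-PCR establish viral DNA and transcription, but neither shows that anything gets diced.

Does the other laboratory's result close that gap? I have only been told that their small RNAs were abundant, with no lengths or strand bias. Mosquito cells also make piRNAs of roughly 24 to 30 nucleotides, independently of Dicer-2, and a viral fragment integrated in a piRNA-producing locus could supply plenty. Separately passaged stocks can differ in such insertions, as well as in viral strain and load. Their signal could therefore be absent from our cells, or present and indifferent to the knockdown. This is the worry I cannot dismiss.

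Technical loss seems much less likely. The 18 to 32 nucleotide window covers both classes, and 27 °C is no cold stress for silencing. Thirty million reads is ample for an abundant species, although one read per million would leave only thirty per library, a poor basis for measuring partial knockdown against degradation fragments. GFP dsRNA might compete for Dicer-2, but should hardly erase a strong signal. Spike-ins, microRNAs and knockdown qPCR could all look perfect while the readout was empty.

I will sequence one GFP-treated library from our own stock first, and send this forecast: "I expect few densoviral small RNAs in our GFP libraries, possibly near background despite the infection, and any abundant signal is more likely to be piRNA-sized than Dicer-2-dependent. I am only moderately sure, because stocks differ, so I will start the full knockdown only if one pilot library shows a well-populated 21-nucleotide viral peak on both strands."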